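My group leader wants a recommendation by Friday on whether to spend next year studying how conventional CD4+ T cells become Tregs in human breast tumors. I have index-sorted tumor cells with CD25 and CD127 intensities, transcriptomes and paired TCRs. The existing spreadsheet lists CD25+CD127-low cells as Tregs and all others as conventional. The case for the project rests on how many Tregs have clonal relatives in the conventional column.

A quick total could count Treg-like relatives as conventional ones and oversell the project. That column includes CD25+CD127+ cells, which in breast tumors can resemble activated Tregs and account for much of the sharing.

I will give them their own column, leaving CD25-negative cells as Tconv. Because the evidence for this is limited, I will compare all three groups within each tumor. FOXP3, CCR8, LAYN and CTLA4 would support Treg-like identity, whereas CD40LG, TCF7 and ANXA1 without that program would favor conventional identity. I will also flag supposed Tregs with little FOXP3 and high CXCL13.

For each patient, I will sum the within-Treg frequencies of clones shared with each other group, calculate the three pairwise Morisita–Horn similarities and list clones spanning all three. Sharing must exceed what sort impurity could explain.

If it mostly joins Tregs to Treg-like double-positive cells, our argument for a conventional origin weakens. Clones spanning all three would justify investigating a possible intermediate, although my recommendation must say that they cannot establish direction.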